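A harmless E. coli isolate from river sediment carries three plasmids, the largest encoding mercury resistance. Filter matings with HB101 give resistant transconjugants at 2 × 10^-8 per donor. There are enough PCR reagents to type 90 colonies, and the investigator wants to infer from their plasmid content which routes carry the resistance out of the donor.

Most people would type 90 HB101 colonies. But route i yields colonies in recipient r at frequency a(i) × c(i) × e(i,r), multiplying rearrangement, conjugation and recipient-specific recovery. Deeper sampling never removes e, which can differ even between recA⁻ E. coli strains. Therefore vary r, typing 30 colonies from each of three lineages mated in parallel. Reports on e are sparse and conflicting, so check whether your proportions differ. To remove a, transform each product into one plasmid-free host and re-mate into common and original recipients. A large jump suggests that rearrangement was limiting.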